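If a coarse cellulose powder gives little glucose after acid digestion, you might call it impure. But the standard hour of swelling can leave some undissolved, probably because acid creeps slowly into the packed grains. Any assay counts only what its reagent reaches, and repeating it simply repeats the shortfall.

Now consider a microscopy problem.

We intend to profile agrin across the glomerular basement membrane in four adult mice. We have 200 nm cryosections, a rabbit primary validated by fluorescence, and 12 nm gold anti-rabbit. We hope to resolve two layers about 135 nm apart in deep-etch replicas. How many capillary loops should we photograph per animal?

Before you calculate, notice that we too are sending a reagent into a dense solid. For acid, read gold conjugate, and for the grain, read basement membrane. Gold secondaries can leave agrin almost unlabelled here despite good fluorescence, probably through poor penetration. You could photograph for days and conclude that there are no layers.

We can't mill our specimen as the chemist does. What helps here is a third antibody layer. Follow the primary with unconjugated goat anti-rabbit, trying two to three hours, then gold anti-goat at about 1:15 for two hours. Wash between them, and keep goat serum out of the block. The extra 10–15 nm won't merge your layers. Pilot this with no-primary and no-bridge controls, and choose the number of loops from the density and variability of the bridged labelling.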